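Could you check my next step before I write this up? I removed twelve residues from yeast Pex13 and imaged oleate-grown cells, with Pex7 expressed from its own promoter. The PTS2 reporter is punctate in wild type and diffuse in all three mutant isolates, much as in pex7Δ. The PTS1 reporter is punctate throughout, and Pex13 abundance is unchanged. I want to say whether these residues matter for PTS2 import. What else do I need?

Quantify the images you have and report that the deletion impairs PTS2 import. Measure the peroxisome-to-cytosol fluorescence ratio for both reporters in independent cultures, using identical acquisition settings, and plot wild type, mutant and knockout together. Restore the intact PEX13 gene to confirm that the phenotype comes from your edit.

Extra strains with reduced Pex7 become necessary when a mutant looks normal. In that situation, surplus carrier may be maintaining delivery despite a damaged transport cycle, so you would lower it to a level that still supports wild type and compare again. Your reporter is already diffuse with Pex7 at its native level. The defect is in plain view, and depletion is unnecessary.

Your controls support the straightforward reading. Normal PTS1 import argues against a general failure of the peroxisome, and unchanged Pex13 abundance argues against simple loss of the protein. Keep the claim to a requirement for these residues in PTS2 import under your growth conditions. The images do not say whether Pex7 fails to enter or fails to return, which would be a separate question.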